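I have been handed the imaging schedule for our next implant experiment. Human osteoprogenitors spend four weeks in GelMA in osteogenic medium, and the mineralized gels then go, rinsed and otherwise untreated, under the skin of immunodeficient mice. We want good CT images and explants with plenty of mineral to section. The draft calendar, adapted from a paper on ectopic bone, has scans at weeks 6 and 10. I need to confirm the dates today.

What catches my eye is that nobody adds BMP-2. Skin supplies little cue to make bone, so the mineral we implant may be resorbed instead of seeding more. I should expect it on CT in weeks 1 to 3 and little or none from about week 5. Both draft scans could be blank.

Did that paper use BMP-2? If so, only its untreated control arm is a guide for us.

I will book scans for weeks 1, 2 and 3 and collect the explants by week 3. To help early visibility, I will add supersaturated calcium and phosphate for the first three days of induction and scan before surgery, although a bright gel promises nothing about survival.

The evidence for this timing is thin, so a few pilot mice should first be scanned weekly through week 5, with one threshold and a hydroxyapatite phantom. I will multiply mineralized volume by mean density, divide by each gel's baseline, and harvest before that ratio drops much, checking by histology. If anyone really needs week 10, we must add BMP-2 at implantation.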